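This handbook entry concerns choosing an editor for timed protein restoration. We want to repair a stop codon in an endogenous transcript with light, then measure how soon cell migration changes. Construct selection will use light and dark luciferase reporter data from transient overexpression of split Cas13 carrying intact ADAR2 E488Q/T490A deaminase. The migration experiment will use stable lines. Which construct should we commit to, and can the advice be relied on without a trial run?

Timing a response from illumination requires knowing how much editing precedes it. Establish the source of dark editing before making lines.

1. Test the deaminase-bearing half without a guide, alongside reporter alone and the complete editor in darkness and light. The deaminase is always active and, transiently overexpressed, restores some reporter signal even without Cas13. New guides and tighter switches miss this source.

2. Give both the half and complete editor targeting and non-targeting guides, because the targeting guide also adds background.

3. Keep deaminase expression comparable, normalize to a second luciferase on the reporter plasmid, and sequence RT-PCR products. This makes wells comparable and confirms editing.

4. Judge induction against the complete dark editor. A reporter-only baseline hides editing that occurs before your intended start time.

5. If the no-guide half reproduces most of the leak, compare deaminase variants in light and darkness. Quieter variants give less induced signal too, so the ratio may not improve. Lower expression is worth trying but unproven.

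6. If the leak needs the targeting guide, inspect the single-half result. Persistence points to the guide; loss points to reassembly. For reassembly, compare split sites, noting that PspCas13b N351/C350 gives less background than N761/C762. For guides, don't default to short spacers, which aren't known to reduce leak.

7. Repeat the controls on the endogenous transcript under stable expression. Guide-independent signal is known from one reporter under transient overexpression, and whether it extends to these conditions is open.

Without a trial run, you can rely on the logic of the controls, the choice of baseline, and the expectation that quieter variants cost induced signal. You cannot assume the deaminase's share of your leak, a benefit from lower expression, or performance in stable lines. Run the pilot, and commit to a construct only if its dark editing is tolerable and its induced editing is sufficient for the migration assay.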